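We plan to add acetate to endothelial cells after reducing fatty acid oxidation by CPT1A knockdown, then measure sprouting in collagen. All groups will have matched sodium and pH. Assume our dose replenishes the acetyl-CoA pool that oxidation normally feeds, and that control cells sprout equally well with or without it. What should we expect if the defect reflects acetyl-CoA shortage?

Salt loading won't confuse matters, as sodium is matched. Supplying a missing nutrient can mislead when the nutrient is itself inhibitory. In airway cultures, 5 mM acetate can halt differentiation, possibly through feedback, and so could conceal a rescue.

Such concealment requires the supplement to impair the measured behaviour. Yours leaves normal sprouting intact and reaches the relevant pool, so the ordinary reading holds. Expect sprouting to recover towards control levels if shortage is the cause. Acetate can rescue oxidation loss in endothelium, though results vary across labs and cell types. Check it in your cells by running the experiment as planned, and count a failure as evidence against shortage.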